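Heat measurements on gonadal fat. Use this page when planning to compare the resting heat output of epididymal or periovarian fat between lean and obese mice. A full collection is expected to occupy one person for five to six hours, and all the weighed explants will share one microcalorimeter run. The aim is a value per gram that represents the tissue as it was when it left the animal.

1. Warm high-glucose DMEM with GlutaMAX, HEPES and 1% BSA to 37 °C as your starting choice for holding. In mouse brown and inguinal fat, six hours on ice lowers basal heat, whereas warm DMEM largely maintains it. For gonadal fat, the effect is unresolved.
2. On the first day, divide gonadal tissue between warm and iced medium for the longest planned wait, and add freshly cut pieces at loading. These show what the held tissue ought to read.
3. Weigh and submerge pieces promptly, so that none lies cooling on the bench.
4. Load everything together in DMEM with tissue-free blanks. Allow 30 minutes to equilibrate and 15 to stabilize, so that the disturbance from loading fades.
5. Judge preservation by blank-corrected basal heat per gram. Agonist responses mislead, since brown fat reacts strongly to isoproterenol even after losing about half its baseline in iced BIOPS buffer.
6. Adopt the condition that matches fresh tissue, shortening the wait if neither does. Warm DMEM is the likelier match, and with that result, hold the whole cohort at 37 °C and load within six hours.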